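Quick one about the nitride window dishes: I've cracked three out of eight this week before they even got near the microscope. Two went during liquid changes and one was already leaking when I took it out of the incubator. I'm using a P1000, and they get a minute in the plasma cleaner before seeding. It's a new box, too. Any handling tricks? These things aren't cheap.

The P1000 is the likeliest culprit, since its jet or suction can break the membrane. Switch to a P200, pipette slowly against the dish wall, and leave enough liquid to cover the window, adding an extra wash to compensate.

The incubator leak could be a knock from underneath. Carry each dish in a Petri dish, on a ring that keeps the window clear. Vent the plasma cleaner slowly too, and try 20 seconds on low power.

To check the box, inspect unused windows under a light microscope, then again after plasma treatment, and leave them holding sterile medium for an hour before seeding. If untouched ones are cracked or leak, photograph them and ask the supplier to replace the lot.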